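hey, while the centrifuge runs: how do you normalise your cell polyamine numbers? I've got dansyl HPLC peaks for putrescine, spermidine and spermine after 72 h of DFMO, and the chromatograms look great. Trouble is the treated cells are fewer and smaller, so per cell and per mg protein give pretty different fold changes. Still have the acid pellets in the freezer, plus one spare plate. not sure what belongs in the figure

I'd put nmol per mg protein in the main figure, with per-cell values and cell counts in the supplement. Protein roughly corrects for cell size, so it's closer to concentration, whereas the per-cell drop combines depletion with shrinkage. That's probably why your fold changes differ, and it's worth a sentence in the legend.

- Use the acid pellets for protein if your current numbers came from parallel wells, since they match the actual extracts. Drain off the acid, dissolve fully in 0.2 to 0.5 M NaOH with warming, dilute, and run a BCA with standards in the same NaOH concentration.
- Use the spare plate, if it has matched treated and control cells, for counts, viability and diameter. If volume and protein per cell fall by similar proportions, size explains the gap. If they don't, check for counting errors or leftover serum protein.
- If you want an independent per-cell estimate, reserve some pellet for a diphenylamine DNA assay before adding NaOH, bearing in mind that cell cycle shifts change DNA per cell.

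Plot the three polyamines separately as absolute amounts, showing each biological replicate. Mark undetectable putrescine as below the detection limit rather than giving a fold change.

The spermidine to spermine ratio is a handy extra because the denominator cancels. DFMO usually lowers it sharply, as spermine is relatively spared.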